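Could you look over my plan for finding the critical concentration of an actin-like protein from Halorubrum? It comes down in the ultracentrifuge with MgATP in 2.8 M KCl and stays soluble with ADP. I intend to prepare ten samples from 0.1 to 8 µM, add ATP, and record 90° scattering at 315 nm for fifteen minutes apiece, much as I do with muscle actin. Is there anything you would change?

Yes. Despite pelleting, your protein may give no scattering signal unless it is crowded, even if you wait hours. Test 8 µM with and without 17.6% PEG 8000, using 3 mM MgATP, matched ADP controls and protein-free blanks. Watch for salt crystals. That percentage comes from a single protein, so tune it until only ATP gives a clear signal, or omit PEG if it proves unnecessary. Then incubate your series for three hours at 37 °C, confirm stable readings and subtract matching blanks. Fit a flat baseline joined to a rising line, and report the breakpoint as apparent, beside a PEG-free pelleting estimate.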